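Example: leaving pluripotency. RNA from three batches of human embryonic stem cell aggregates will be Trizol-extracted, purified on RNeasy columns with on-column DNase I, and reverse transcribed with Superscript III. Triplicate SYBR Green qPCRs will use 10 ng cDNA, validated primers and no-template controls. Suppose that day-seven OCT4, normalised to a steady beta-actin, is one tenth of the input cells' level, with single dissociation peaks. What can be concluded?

If this result were wrong despite clean controls, the first place I would look is genomic DNA. No-template controls contain none of your sample, so they cannot reveal it. OCT4 and beta-actin also have processed pseudogenes, which can give nearly the same product as cDNA, even with intron-spanning primers and a single dissociation peak.

The amount needed is substantial, however. Ten nanograms of RNA represents roughly 500 to 1,000 cells, and OCT4 is abundant in undifferentiated cells, so even a tenth of the starting level should mean thousands of templates or more. DNA at 1% of that mass would supply only about 30 haploid genomes, or a few hundred targets at most including pseudogenes. After Trizol separation, a column and DNase, I would expect less than that.

The direction matters too. A similar DNA background in both samples would lift the low day-seven value proportionally more, making the decline look smaller. To manufacture a tenfold fall, DNA would have to supply most of the OCT4 signal in the input cells, selectively and in all three batches, which is implausible. Beta-actin is too abundant for trace DNA to shift it appreciably. A no-reverse-transcriptase well would document this, but its absence does not undermine a change this large.

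You can conclude that OCT4 mRNA has fallen about tenfold relative to beta-actin by day seven, roughly 3.3 cycles, consistent with the aggregates leaving pluripotency. This is a population average, so it could reflect a general decline or a minority of cells still expressing OCT4 strongly. Staining would distinguish those, and lineage markers would be needed to say what the cells are becoming.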